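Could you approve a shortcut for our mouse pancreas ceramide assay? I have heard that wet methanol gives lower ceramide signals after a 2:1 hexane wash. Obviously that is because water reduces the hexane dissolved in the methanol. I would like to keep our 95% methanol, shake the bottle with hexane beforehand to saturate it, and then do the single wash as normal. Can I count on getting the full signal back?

The usual 95% methanol sacrifices over half the ceramide signal that anhydrous methanol gives, and you cannot count on presaturation to restore it. The wash already saturates that layer with hexane. Besides, reduced dissolved hexane is only one possible explanation, as water may act directly by making the methanol more polar.

Either way, the added water causes the drop, so cut it to 2%. You will lose about a quarter while still curbing triglyceride and cholesteryl ester carryover. Skip the presaturation, check residual triglyceride, and use the least water that clears enough fat.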